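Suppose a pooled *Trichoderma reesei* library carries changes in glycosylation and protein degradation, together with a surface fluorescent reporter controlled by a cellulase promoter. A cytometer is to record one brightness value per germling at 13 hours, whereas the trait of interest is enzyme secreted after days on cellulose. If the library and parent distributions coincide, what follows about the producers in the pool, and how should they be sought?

Write a clone's brightness relative to the parent at time t as D(t), and its secretion advantage as S. An early sort selects on D(13 h), but the goal is S. Concluding that the pool is worthless requires every clone with positive S to have a detectable D(13 h). In this kind of library that premise can fail, as is known from one strain and reporter. The argument needs no assumption about why.

A screen sees only differences present at sampling, so the next measurement belongs under production conditions, after 72 hours on 2% microcrystalline cellulose. By then the fungus is mycelium, which must be broken into sortable units. Digesting its walls in stabilized buffer supplies protoplasts, and these can remain fluorescent and reveal a brighter subpopulation.

A positive D(72 h) still does not imply a positive S, and the signal's location is unknown. The reference must also be marker-matched, or marker effects could enter both quantities. Nor does it follow that sorting beats random picking, which remains unproven. Therefore, regenerate both bright and random protoplasts, measure secretion in flasks, and keep the clones that exceed the matched parent.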